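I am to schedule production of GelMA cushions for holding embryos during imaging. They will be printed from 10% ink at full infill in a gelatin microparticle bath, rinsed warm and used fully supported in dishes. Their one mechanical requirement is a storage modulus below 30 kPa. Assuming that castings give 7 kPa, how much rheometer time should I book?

I would be judging a print by a casting, and estimates transferred between classes tend to stay too near their origin. Bath-printed GelMA can be more than 16 times softer than cast, probably because embedded particles melt out. Modest corrections miss most of that loss.

For this to change my decision, though, the error must be able to carry the cushions across a limit. I have only a ceiling, and the casting is already well beneath it. Whether printing leaves 2 kPa or 0.4 kPa, the cushions pass.

I will book the usual short session for cast quality control, record the requirement as met, and schedule printing without additional rheometry.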